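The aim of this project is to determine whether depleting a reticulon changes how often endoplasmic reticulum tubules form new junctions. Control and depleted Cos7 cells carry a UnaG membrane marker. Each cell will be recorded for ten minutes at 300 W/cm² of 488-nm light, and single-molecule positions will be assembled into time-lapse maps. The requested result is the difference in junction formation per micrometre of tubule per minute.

Acquisition. Junction rates require detectable molecules and moving cells, so both groups will be imaged with an oxygen scavenger plus bilirubin. Ordinary aerated medium would shorten emission about fivefold, leaving gaps in tubules, and prolonged illumination could halt movement and hide a real difference.

The base will be phenol-red-free, high-glucose DMEM, 75 mM HEPES (pH 8) and 2% w/v glucose. Each generously filled dish receives 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin immediately beforehand, and growth medium afterwards. Although switching is oxidative, blinking should last the whole recording, and cells should survive for hours.

Validation. We will confirm that scavenging increases photons per event. Because survival evidence comes from a single line and depletion could alter tolerance, exposed and unexposed cells from both groups will be followed for several hours for movement, shape and viability.

Estimation. One-second maps will use high-density fitting. Localization counts should roughly halve before levelling off, so we will compare per-cell rates over matching time windows. Conclusions will apply to low-oxygen conditions, since survival does not establish normal physiology.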